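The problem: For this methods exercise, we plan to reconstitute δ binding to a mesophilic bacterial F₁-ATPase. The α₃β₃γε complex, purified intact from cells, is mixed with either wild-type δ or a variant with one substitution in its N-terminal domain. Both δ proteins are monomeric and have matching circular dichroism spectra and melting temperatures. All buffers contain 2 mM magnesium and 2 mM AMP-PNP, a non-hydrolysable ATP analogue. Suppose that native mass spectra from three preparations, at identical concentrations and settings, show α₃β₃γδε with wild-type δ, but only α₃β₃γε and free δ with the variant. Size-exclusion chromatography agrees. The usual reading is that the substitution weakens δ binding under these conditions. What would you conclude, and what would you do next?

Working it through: The question is whether anything other than weaker binding could leave the variant δ free while wild-type δ assembles.

A substitution can unfold a protein or make it self-associate. Both proteins are monomeric, however, with matching circular dichroism spectra and melting temperatures, so gross damage is unlikely. A small local rearrangement could escape those measurements, but that would be a mechanism of weakened binding and would leave the conclusion standing. Loss of the variant during handling also fits poorly, because free δ is detected.

A substitution can also change ionisation or survival of a complex in the gas phase, even at identical instrument settings. That would matter if mass spectrometry stood alone. Size-exclusion chromatography gives the same answer in solution. Dilution on the column could strip off a rapidly dissociating subunit, but wild-type δ withstands the same treatment. This limits the claim to weaker binding, without establishing that binding is absent.

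The receiving complex might differ between mixtures through nucleotide state, turnover or damage. Yet magnesium and AMP-PNP are the same throughout, the analogue does not support turnover, and α₃β₃γε remains intact beside the variant. Assembly with wild-type δ shows that the docking site is competent. Residual cellular δ cannot account for that assembly, since it would also produce a full complex in the variant sample. Agreement across three preparations makes a preparation accident improbable.

As a matter of established knowledge about this enzyme, the N-terminal domain of δ docks onto the N-terminal regions of the α subunits. The result is therefore structurally plausible, although it does not show that the substituted residue makes a direct contact.

None of the alternatives survives, and the usual reading can be accepted with high confidence: the substitution weakens δ binding to α₃β₃γε under these conditions. No additional control is needed. The next step is to write up the result in those terms, which completes the exercise.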